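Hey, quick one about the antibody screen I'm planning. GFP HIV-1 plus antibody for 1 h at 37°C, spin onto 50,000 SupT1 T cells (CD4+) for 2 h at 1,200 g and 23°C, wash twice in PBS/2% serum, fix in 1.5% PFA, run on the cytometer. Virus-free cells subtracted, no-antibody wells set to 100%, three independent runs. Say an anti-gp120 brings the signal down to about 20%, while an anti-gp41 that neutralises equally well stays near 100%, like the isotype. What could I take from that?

Let's start with what glows. We fix straight after a two-hour spin at 23°C, so there's no time for reporter expression and it's too cool for much fusion. With GFP packaged in the particles, we're measuring virus attached to cells.

Could spinning make virions stick regardless of CD4 and hide inhibition? Subtracting virus-free cells wouldn't remove that background. But if indiscriminate sticking dominated, the anti-gp120 wells would stay bright too. They fall to 20%, so unblockable sticking accounts for at most about a fifth of our signal, leaving plenty of room to see an anti-gp41 effect.

Could the anti-gp41 simply be inactive? That would also look like the isotype, but we know it neutralises equally well, so at a neutralising concentration that's unlikely. An antibody that stops fusion would leave fluorescent particles sitting on the cells, just as we see.

So we can take it that the anti-gp120 blocks about 80% of attachment, consistent with interference with CD4 binding, while the anti-gp41 leaves attachment intact and neutralises at a later step, most likely fusion. We haven't measured that later step directly, and a value near 100% in this screen is no reason to discard an antibody as non-neutralising.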